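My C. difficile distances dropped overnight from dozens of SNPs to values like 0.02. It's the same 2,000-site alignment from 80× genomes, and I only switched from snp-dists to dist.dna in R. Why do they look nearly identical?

Nothing is wrong with your data, as only the units have changed. snp-dists counts differing positions, whereas dist.dna reports substitutions per site. Across your 2,000-site alignment, 0.02 corresponds to about 40 SNPs, so the isolates are still dozens apart.

To get counts, use dist.dna(x, model = "N", pairwise.deletion = TRUE, as.matrix = TRUE). The default model, K80, applies a small correction for repeated substitutions, so multiplying your current values by 2,000 will only approximate the counts. Using model = "raw" gives the uncorrected proportion.

The pairwise.deletion setting matters because, by default, dist.dna discards every column in which any sequence has a gap or an ambiguous base. snp-dists ignores those positions only for the pair concerned. With pairwise deletion on, the two matrices should agree, provided you put the samples in the same order before comparing them.

Use the counts for transmission work, since the usual C. difficile guides of 0 to 2 SNPs for plausible recent transmission and more than 10 for distinct strains are expressed that way. If your 2,000 sites are just the variable positions, avoid reporting 0.02 as 2% genome divergence, because 40 SNPs across roughly 4.3 Mb is only about 0.001%.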